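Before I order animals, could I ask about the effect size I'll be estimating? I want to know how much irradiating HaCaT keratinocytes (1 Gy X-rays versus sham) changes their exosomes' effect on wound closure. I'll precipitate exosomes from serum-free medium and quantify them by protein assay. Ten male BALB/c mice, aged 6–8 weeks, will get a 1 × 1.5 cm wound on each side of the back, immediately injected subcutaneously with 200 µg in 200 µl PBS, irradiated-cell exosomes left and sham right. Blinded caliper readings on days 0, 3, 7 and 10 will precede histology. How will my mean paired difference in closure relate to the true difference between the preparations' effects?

An injected exosome starts in a 200 µl bleb beside its wound. Over minutes to hours the fluid is absorbed, while the vesicle sticks to matrix, enters a nearby cell or drains into lymph. Diffusion through tissue is far too slow to carry it across a centimetre or more before uptake. Lymph runs mainly to nodes on the same side, and vesicles reaching blood are diluted and rapidly cleared by liver and spleen.

Crossover would shrink the paired difference, but with a roughly linear response, even 5% reaching the opposite wound would reduce it by only about 10%. Actual transfer is probably lower. The more plausible route is two blebs merging under loose skin, which is visible and avoidable by injecting away from the midline.

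Treatment is also tied to side, so any consistent asymmetry in cutting or measuring enters the estimate. Matching flank wounds have little reason to heal differently, however, and the bias should be small. Randomizing sides would remove it at no cost.

The mean paired difference should therefore approximate the true difference between the preparations, with at most slight attenuation and with sampling noise from ten mice as the main uncertainty. It describes these precipitated preparations at equal protein dose, in wounds that close largely by contraction.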